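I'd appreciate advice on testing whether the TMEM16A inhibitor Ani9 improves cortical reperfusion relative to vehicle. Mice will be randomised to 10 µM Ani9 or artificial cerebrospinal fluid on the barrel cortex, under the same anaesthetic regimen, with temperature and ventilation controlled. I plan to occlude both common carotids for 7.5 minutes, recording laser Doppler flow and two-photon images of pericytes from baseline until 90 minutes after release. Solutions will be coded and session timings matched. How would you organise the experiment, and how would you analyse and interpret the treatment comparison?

Let's follow the drug first. It has to pass from the bath into the cortex, so we prepare the window and dura identically, match the solvent in the control, and keep the solution replenished. Concentration will fall with depth, so we image the upper layers, beneath the treated surface and close to the Doppler site.

Next we follow the blood. With both carotids closed, some still arrives through the posterior communicating arteries, which vary between mice. That could appreciably change the insult, so we record residual flow in every animal and set a criterion for adequate occlusion beforehand. Randomisation should balance the anatomy, though we should also check whether Ani9 itself makes the ischaemia shallower.

The Doppler probe then turns moving red cells into a relative signal, which we divide by baseline. If Ani9 raised resting flow, that denominator would shift, so we record baseline both before and after application and keep the probe fixed.

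Could prolonged anaesthesia move the signal too? It could, but both groups share the regimen and timing, with temperature and ventilation controlled. To create a treatment difference, the drift would have to differ substantially between groups, and we have little reason to expect that. We would need shams to say how much of the decline is due to occlusion, but the comparison with vehicle does not depend on them.

So we can run this as planned. Our primary outcome is each mouse's mean flow over a prespecified late window, say 30 to 90 minutes after release, as a percentage of predrug baseline. We report the group difference with its confidence interval, and analyse diameters at the same pericyte somata over time, nested within mouse. Higher flow with Ani9 would show improved reperfusion, and less narrowing at somata would support a pericyte contribution, without excluding effects on arterioles.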